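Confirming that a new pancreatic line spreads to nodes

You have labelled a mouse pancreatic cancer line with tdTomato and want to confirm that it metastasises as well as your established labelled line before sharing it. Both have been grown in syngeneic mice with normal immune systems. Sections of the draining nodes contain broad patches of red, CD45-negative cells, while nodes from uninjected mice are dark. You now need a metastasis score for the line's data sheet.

**Possible cause:** The patches may be follicular dendritic cells, which lack CD45 and trap tumour-derived tdTomato without any metastasis. Uninjected controls have no reporter to trap.

**Remedy:** Outline follicles with IgD and identify the networks with CD21/35. Leave out web-like signal matching bright CD21/35, and score only intact, nucleated cells filled with reporter. Compare the lines at equal primary tumour size so that growth does not bias the result.

**Check:** Evidence is limited to one mammary model, so inspect your follicular patches in confocal z-stacks before deciding.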